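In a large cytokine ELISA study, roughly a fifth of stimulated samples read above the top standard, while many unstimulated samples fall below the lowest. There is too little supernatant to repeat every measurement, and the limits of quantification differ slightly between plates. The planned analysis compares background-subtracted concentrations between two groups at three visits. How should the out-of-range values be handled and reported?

Treat the out-of-range values as censored, using each plate's own limits multiplied by the sample dilution. Don't drop them, extrapolate the curve or substitute the limit in the main analysis. With a fifth above range, capping could hide a real group difference.

Spend the remaining supernatant on the high samples, since a 1:10 or 1:20 dilution needs very little and these values contribute most of the uncertainty. If you can't repeat them all, select randomly within group and visit, and include a few in-range samples to check dilution linearity and the effect of thawing. Low backgrounds rarely merit repeating.

For your planned outcome, calculate bounds on each difference. A stimulated value of 500 pg/mL with background below 10 lies between 490 and 500, while one above 2,000 with background of 30 exceeds 1,970. Keep negative differences rather than setting them to zero.

I'd fit a censored mixed model to the log stimulated and unstimulated concentrations, with group, visit, stimulation and their interactions, random effects for participant, participant-visit and plate, and separate variances for the two conditions. The R package brms can do this with observation-specific limits. Calculate stimulated minus unstimulated concentrations from back-transformed posterior predictions, then compare groups at each visit. The log-scale stimulation coefficients themselves describe ratios, which answer a different question.

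If background is negligible relative to the responses, censored regression of log stimulated values is a simpler approximation. As a sensitivity analysis, use a rank-based comparison with a common upper limit and everything above it tied, setting low backgrounds first to zero and then to their limit. If conclusions differ, say that they depend on assumptions about the unmeasured values.

Report the range of plate limits and the numbers below, within and above range, and re-assayed, by group, visit and condition. Give medians and quartiles where identifiable, otherwise bounds, and mark censored points distinctly in plots. Fix these rules before comparing groups, and check whether groups were balanced across plates.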